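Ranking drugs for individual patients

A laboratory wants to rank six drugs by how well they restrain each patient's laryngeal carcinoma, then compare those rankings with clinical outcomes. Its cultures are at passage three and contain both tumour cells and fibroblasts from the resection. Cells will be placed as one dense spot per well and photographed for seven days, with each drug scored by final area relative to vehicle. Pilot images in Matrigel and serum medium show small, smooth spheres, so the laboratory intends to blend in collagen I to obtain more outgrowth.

A ranking based on area requires a gel that keeps its shape. Collagen I activates the fibroblasts, which pull on its fibres and can destroy the gel in about five days. The resulting shrinkage resembles a drug response, and no safe collagen concentration is established. Use pure Matrigel at 4 mg/mL and supply the stimulus for invasion through the medium.

Grow cancer-associated fibroblasts to 80–90% confluence in DMEM/F12 with 10% fetal bovine serum. Centrifuge their medium, filter it at 0.22 µm and store one pool at −80°C. Feed cultures with this mixed 1:1 with complete Endothelial Cell Growth Medium 2.

Set 30 µL of Matrigel per well of a 96-well plate for two hours. Spot 5,000 cells in 5 µL on the surface, or inject them into a further 10 µL of unset gel if embedding is required.

The evidence for this recipe is limited, so follow untreated wells from every patient through day seven. Rank the drugs only after confirming that those gels have not retracted.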